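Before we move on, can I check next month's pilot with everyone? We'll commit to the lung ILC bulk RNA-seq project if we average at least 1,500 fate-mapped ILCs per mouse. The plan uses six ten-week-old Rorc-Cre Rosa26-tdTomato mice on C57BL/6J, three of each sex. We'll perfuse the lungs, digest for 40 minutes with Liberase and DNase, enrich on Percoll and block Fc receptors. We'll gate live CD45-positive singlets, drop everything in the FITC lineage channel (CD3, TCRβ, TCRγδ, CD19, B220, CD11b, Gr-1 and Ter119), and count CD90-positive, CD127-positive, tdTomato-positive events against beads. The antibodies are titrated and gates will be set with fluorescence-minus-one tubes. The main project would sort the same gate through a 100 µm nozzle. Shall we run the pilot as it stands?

Let's ask what could make our count misleading. Perfusion, digestion and Percoll will all lose cells, but the main project will suffer the same losses, so recovered cells are the right thing to count. Sorting will lose some more, though a 100 µm nozzle is suitable and low-input RNA-seq can work at this scale. Six mice are reasonable for a feasibility estimate. Most lung ILC2s should be unlabelled, so the yield may be small, but that is what the pilot is meant to discover.

What else could land in our gate? Rorc-Cre permanently labels essentially all αβ T cells, because they express RORγt in the thymus. Many also carry CD90 and CD127. Our three positive markers therefore do little to separate them from ILCs, and everything rests on the FITC channel.

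Having CD3 and both TCR antibodies there should remove nearly all of them. However, all three recognise the same surface complex, so a cell that has lowered it, whether in the mouse or during preparation, becomes dim for all three together. If we assume 300,000 labelled T cells per preparation, just 0.5% escaping would supply all 1,500 events. We do not know that this will happen, but titration cannot exclude it, and fluorescence-minus-one tubes only show where unstained cells sit. Any escapees would both inflate the pilot count and enter the RNA-seq libraries.

We can check cheaply with a marker outside that complex. CD5 is present on most T cells and absent from most mouse ILCs, and it works on live cells that we can later sort.

So we should run the pilot with CD5 added in its own channel, and apply the 1,500 threshold to the CD5-negative events, keeping that gate for the sort. I am fairly confident this gives us a sounder decision, although it may well show that the original gate was clean.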